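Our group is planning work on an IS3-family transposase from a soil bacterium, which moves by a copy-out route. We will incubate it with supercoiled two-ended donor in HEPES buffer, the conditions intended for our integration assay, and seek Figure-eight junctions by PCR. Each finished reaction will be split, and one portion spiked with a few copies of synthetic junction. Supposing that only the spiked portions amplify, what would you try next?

An insensitive or inhibited PCR would be most people's first thought, but amplification of the spike would rule that out.

I would turn to your use of a single substrate form for two different chemical steps. A protein may have to hold or deform its substrate differently at each, so a form that is ideal for one need not permit the other. Here that form is supercoiled DNA. If it hinders end joining, your assay will understate the activity, and you might start hunting for a missing host factor that was never needed.

There is a precedent in ISCth4, a copy-out transposase of the IS256 family. Supercoiling in the target speeds its integration, whereas the donor has to be linearized for junctions to be detected. The mechanism is uncertain, and supercoiling helps some other transposases pair their ends, so I cannot promise that yours has the same preference.

A direct comparison should tell you. Linearize the donor with a single backbone cut before it meets the protein, keeping both ends and their flanks. Make that the lead condition, and set equal supercoiled donor beside it, with no-protein and one-ended controls. After stopping the reactions, cut the supercoiled sample too, to avoid amplification bias. If junctions appear only where the cut came first, confirm them by sequencing and use linear donor for joining from then on.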